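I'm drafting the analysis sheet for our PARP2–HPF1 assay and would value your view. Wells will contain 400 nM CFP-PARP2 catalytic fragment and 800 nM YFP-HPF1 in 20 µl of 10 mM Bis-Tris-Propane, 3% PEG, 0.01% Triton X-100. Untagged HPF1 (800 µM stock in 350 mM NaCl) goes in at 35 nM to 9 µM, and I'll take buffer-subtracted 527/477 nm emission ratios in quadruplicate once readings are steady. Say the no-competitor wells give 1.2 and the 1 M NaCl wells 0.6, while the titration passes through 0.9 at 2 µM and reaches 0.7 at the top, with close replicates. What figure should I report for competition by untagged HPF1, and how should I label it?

Because salt disrupts this interaction, the first thing to check is what your competitor brings with it. Diluting the 800 µM stock to 9 µM adds about 3.9 mM NaCl, and at 2 µM it adds only 0.9 mM. Your buffer already contributes very roughly 10–20 mM ionic strength near neutral pH. To explain the midpoint, less than 1 mM extra salt would have to remove half the signal, which is implausible. It might contribute slightly at the top.

The other question is whether 1 M NaCl provides a fair lower limit, since high salt can affect YFP and your titration stops before a plateau. Your numbers are reassuring. With limits of 1.2 and 0.6, halfway is 0.9, reached at 2 µM. A simple competition curve with that midpoint predicts about 0.71 at 9 µM, matching your 0.7. Even taking 0.7 as the floor would move the midpoint only to roughly 1.5 µM.

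Report about 2 µM, labelled as the apparent IC50 for displacement of YFP-HPF1 from CFP-PARP2 catalytic fragment by untagged HPF1, measured by ratiometric FRET. State the 400 nM and 800 nM protein concentrations, the buffer, and the normalisation to no-competitor and 1 M NaCl wells, and take the confidence interval from the full fit. You can add that 9 µM reduced the signal by about 83% of the assay window. The value depends on the labelled protein concentrations, so it should not be labelled Kd or Ki.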